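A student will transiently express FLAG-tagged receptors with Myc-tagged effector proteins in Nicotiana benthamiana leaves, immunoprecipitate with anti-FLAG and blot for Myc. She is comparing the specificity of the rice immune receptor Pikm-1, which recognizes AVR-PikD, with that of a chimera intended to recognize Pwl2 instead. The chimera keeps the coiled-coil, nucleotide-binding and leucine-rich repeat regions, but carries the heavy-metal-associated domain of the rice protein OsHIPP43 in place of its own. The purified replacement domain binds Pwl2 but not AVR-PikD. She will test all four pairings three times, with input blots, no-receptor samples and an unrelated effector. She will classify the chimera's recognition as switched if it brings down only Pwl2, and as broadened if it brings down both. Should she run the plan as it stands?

I'll start with what could put Myc in the precipitate. Sticking to beads or antibody is covered by the no-receptor samples, and the unrelated effector covers the tag and general stickiness. Input blots will expose a missing band caused by poor expression, and three repeats address variability.

That leaves the retained coiled-coil, nucleotide-binding and leucine-rich repeat regions, which the plan treats as a neutral scaffold. They come from a receptor adapted to AVR-PikD, so I can't assume they make no contact with it, directly or through plant proteins. The purified OsHIPP43 domain's failure to bind says nothing about those regions, and an unrelated effector wouldn't reveal an association specific to AVR-PikD. The chimera could therefore bring down both effectors while responding only to Pwl2, and she would call a true switch broadened.

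Would a receptor lacking the heavy-metal-associated domain settle it? It could locate the association, but wouldn't tell me whether that association triggers immunity.

The swapped domain also does more than bind, since it helps govern whether the receptor stays off or activates with its partner, Pikm-2. Replacing it could leave the chimera inactive or constitutively active. Even a clean Pwl2-only pull-down therefore wouldn't establish recognition. She needs a response readout, and the same leaf system offers one in cell death.

I wouldn't run the plan as it stands. I'd keep the pull-downs as evidence of association and add a cell-death assay of the four pairings with Pikm-2 coexpressed, including each receptor with Pikm-2 but no effector to detect autoactivity. Provided Pikm-1 responds to AVR-PikD and the chimera is quiet without effector, she should call recognition switched if only Pwl2 triggers death with the chimera, and broadened only if both do.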